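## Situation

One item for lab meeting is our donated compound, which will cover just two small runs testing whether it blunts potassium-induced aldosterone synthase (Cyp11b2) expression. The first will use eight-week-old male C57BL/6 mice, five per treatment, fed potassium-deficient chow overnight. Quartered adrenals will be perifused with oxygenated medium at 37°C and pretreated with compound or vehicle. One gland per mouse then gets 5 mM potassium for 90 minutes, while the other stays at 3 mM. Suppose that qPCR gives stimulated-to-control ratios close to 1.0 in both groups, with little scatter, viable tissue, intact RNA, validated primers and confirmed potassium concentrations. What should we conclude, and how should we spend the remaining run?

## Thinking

Let's start with what a ratio of 1.0 contains. It says that two glands finished with equal amounts of transcript. To move it, potassium must depolarize glomerulosa cells, calcium must drive transcription, and enough new message must accumulate to show above the existing pool. Since that failed with vehicle too, the compound had no induction to blunt, and we can conclude nothing about its efficacy.

Could more mice help? Hardly, given so little scatter. Dead tissue, degraded RNA, poor primers and incorrect medium are also excluded. Handling stress might have raised expression in both glands, but nothing here points to a ceiling.

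The diet is a better suspect. It was presumably meant to lower the baseline, but potassium restriction is known to reduce glomerulosa responsiveness too, although I am unsure that one night suffices. The step to 5 mM is physiological but modest, and 90 minutes could be short for accumulating message. Those would tempt us simply to stimulate harder for longer.

Yet that assumes these glands can respond well, and every one came from a male. From background knowledge of mice, the adrenal differs markedly between sexes, androgens influence the potassium channels that set membrane voltage, and females often show stronger aldosterone responses. A uniformly unresponsive group would give just this tight null. Sex is therefore a real risk, though these data cannot separate it from diet or stimulus, and another run in males could fail identically.

What settles the decision is that finding a working induction costs no compound. I would run a small vehicle-only pilot with males and females on normal chow, comparing the original challenge with about 8 mM for four hours, each against the paired gland at 3 mM. My tentative bet is that females will give the clearer response.

I am confident that the first run should be recorded as uninformative about the drug. Keep the remainder frozen, then spend it in whichever sex and mildest condition reproducibly gives about twofold induction or more.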